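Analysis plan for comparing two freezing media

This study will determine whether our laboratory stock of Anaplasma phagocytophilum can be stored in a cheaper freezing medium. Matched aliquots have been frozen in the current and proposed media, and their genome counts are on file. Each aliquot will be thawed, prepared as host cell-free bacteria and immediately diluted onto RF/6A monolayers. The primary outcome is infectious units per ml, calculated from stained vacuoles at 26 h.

Titers will be compared using only wells given 105 µM chloramphenicol from 16 h until fixation. Without this block, vacuoles begin discharging bacteria at about 18 h, so primary vacuoles disappear, secondary ones form, and counts fall roughly fourfold short. Untreated wells will not be rescaled, because that shortfall is not a constant. We will accept plates whose vacuoles are full and perinuclear and whose counts track dilution. Since the timing is established for only one strain, we will first confirm the onset of release by transferring hourly supernatants to fresh cells.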